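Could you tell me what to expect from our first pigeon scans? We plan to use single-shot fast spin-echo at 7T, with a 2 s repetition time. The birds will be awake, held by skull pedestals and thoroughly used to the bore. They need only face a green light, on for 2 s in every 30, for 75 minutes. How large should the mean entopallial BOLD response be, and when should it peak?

Most people would worry about the air cavities in the skull, but your spin-echo sequence tolerates those. I'm more concerned that you rely on your subjects' attention for over an hour and give them no reason to supply it. Once a setting has lost its novelty, wakefulness tends to ebb, while the apparatus goes on counting every presentation as seen.

Habituated pigeons close their eyes and doze, and your long dark gaps give them every chance. Your mean will probably be too small, though I can't say by how much, and you might blame the coil. If you discard the sleepy trials, you may have little left.

I would make every light worth watching, an approach supported by practical experience and not by formal testing. Get approval to remove water the night before, and return it after scanning. Leave the lower jaw free, and put a receptacle at the beak tip, with one pump to fill it and another to empty it. Offer about 0.2 ml for 1 s during each light, without requiring a response. A rigid pedestal should hold head movement below about 0.05 mm.

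Rewarded cues activate much of the brain, so record drinking with a jaw sensor and keep your analysis to the entopallium. Look for a light-plus-water response of 0.8–1.5%, peaking at 4.5–5.5 s. If it fades across runs, see whether drinking has stopped, and check for sleep or satiety.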